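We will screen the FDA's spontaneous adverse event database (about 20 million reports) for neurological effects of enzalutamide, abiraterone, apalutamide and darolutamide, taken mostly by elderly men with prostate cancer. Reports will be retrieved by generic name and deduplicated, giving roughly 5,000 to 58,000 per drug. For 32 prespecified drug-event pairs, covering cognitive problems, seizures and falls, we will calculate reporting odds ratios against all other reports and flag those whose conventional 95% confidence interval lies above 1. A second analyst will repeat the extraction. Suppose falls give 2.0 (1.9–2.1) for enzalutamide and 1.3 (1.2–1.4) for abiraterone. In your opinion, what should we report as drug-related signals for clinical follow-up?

My first thought is how little bias these intervals can tolerate. If falls appear in roughly 1.5% of all reports, a drug with 30,000 reports would have about 450 by background alone, and sampling uncertainty would be about 10%. Any systematic excess beyond that gets flagged.

Against that, I have elderly men, often with bone metastases and on androgen deprivation, being compared with patients of every age. Their frailty, along with patient support programmes that collect incidental events, could plausibly raise the share of reports mentioning falls 1.3- to 2-fold. That rough range matches both results. More reports shrink the interval but leave this bias intact, and a second analyst will reproduce it.

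Comparing the drugs removes some of the shared background. Enzalutamide over abiraterone gives about 1.5, roughly 1.4–1.7, which fits enzalutamide's brain penetration and recognised fall risk, although disease stage and reporting channels may still differ.

I would therefore not report every interval above 1 as drug-related. I would rerun the 32 pairs against other prostate cancer reports, adjusting for age, year and reporter type, and calibrate them against negative-control events that these drugs should not cause. For now, I would put enzalutamide and falls forward as a provisional signal, without claiming that risk doubles. Abiraterone's 1.3 is compatible with this population's background and should not be called drug-related unless it survives those checks.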